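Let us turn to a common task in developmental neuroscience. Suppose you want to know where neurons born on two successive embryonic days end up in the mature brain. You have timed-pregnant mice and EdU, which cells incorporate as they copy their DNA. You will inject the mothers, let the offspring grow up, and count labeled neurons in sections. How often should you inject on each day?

Most of you will say often enough to miss nothing, since a pulse marks only cells making DNA within a few hours. And once a schedule works, you will want to use it again for the next day. But your measurement also needs a pup that is born alive and nursed.

In ICR mice, six injections four hours apart from E10.5 to E11.5 let somewhat more than half of the pups reach adulthood. Inject frequently from E11.5 to E12.5, probably on that very schedule, and almost all are stillborn or abandoned. You may not discover it until delivery, a week later. The likely cause is a cumulative burden of drug or handling that the later day tolerates less well.

So plan each day around survival. First, call noon on the day you find the plug E0.5. Second, use different mothers for the two days. Third, and this is the one to remember, for E11.5 to E12.5 give four intraperitoneal injections of 15 milligrams per kilogram each, six hours apart. That gives you adults. It also labels several times more neurons in the subplate, an early-born cortical layer, than a lone pulse at E12.5, though you must not treat it as a complete census. Fourth, for E10.5 to E11.5, give six injections at that dose, four hours apart, and budget for losing roughly two pups in five.

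Those recipes are for ICR mice. With another strain, stage, dose or thymidine analog, check tolerance before committing a cohort. Randomize a few concurrent dams to your planned schedule or no injections, taking six-hour spacing as a starting point to adjust, and compare pups weaned per pregnant dam.

If you collect embryos soon after labeling, birth and nursing place no limit on your schedule. Whenever you need grown animals, choose the timetable that gets them there.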